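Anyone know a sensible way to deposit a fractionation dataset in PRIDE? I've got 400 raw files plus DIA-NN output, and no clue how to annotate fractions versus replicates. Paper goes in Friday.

Submit it as one dataset with the PRIDE Submission Tool, and describe the design in an SDRF-Proteomics file, which is a tab-separated sheet. DIA-NN results normally go in as a partial submission, which still gives you a PXD accession and reviewer access.

For label-free data, use one row per raw file. All fractions from one sample share a "source name" and "characteristics[biological replicate]". Put the fraction number in "comment[fraction identifier]", the reinjection number in "comment[technical replicate]" (1 if injected once), and the exact filename in "comment[data file]". Give each run a unique "assay name". Eight samples of 50 fractions would therefore have eight source names, each with fractions 1 to 50. Start from an official template or lesSDRF, fill it from your file listing, and validate with sdrf-pipelines.

Mark instrument files as RAW and the DIA-NN report as SEARCH. Include the matrices, FASTA, spectral library and log, which records your version and settings. Compress any .d folders individually.

Start today using Aspera or Globus, because transfer and processing can take several working days. If the SDRF holds you up, include a simple spreadsheet mapping files to samples and fractions, and ask PRIDE about adding it afterwards. Should Friday arrive without an accession, ask the editor to accept it and the reviewer login a few days later.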